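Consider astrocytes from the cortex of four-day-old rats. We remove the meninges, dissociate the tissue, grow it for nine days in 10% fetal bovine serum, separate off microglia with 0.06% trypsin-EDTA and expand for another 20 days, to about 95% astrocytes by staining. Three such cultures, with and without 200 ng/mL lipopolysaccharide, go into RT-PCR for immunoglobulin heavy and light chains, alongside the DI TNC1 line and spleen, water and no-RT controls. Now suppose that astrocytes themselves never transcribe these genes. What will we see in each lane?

I first wonder what else could supply an immunoglobulin template, since 95% purity leaves plenty of other cells and PCR needs very few. Dissociation releases some blood, and stripping the meninges may leave scraps containing B-lineage cells. Mild trypsin-EDTA lifts the astrocyte sheet and leaves microglia attached, so it would carry along any lymphocytes caught in that sheet. Lipopolysaccharide could then activate them, mimicking induction in astrocytes.

But would they still be there? A four-day-old cortex starts with very few B cells, and these adhere poorly and mostly die without support. Astrocytes can supply some survival factors, but 29 days of feeding and replating work strongly against persistence. Lipopolysaccharide cannot stimulate cells that have already gone. The remaining 5% is much more likely to be microglia, oligodendrocyte-lineage cells and fibroblasts, none of which rearranges these genes. They might make unrearranged constant-region transcripts, but those would register only with primers confined to that region.

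Then I consider the serum. Its antibody is protein and cannot be amplified. Any bovine immunoglobulin RNA would have to survive storage, incubation and washing, then match rat primers, which seems remote. Genomic DNA could amplify with primers inside one exon, but the no-RT lanes would expose that.

So I expect heavy- and light-chain bands from spleen, and no specific bands from water, no-RT controls, DI TNC1 or any of the three primary cultures, with or without lipopolysaccharide. A housekeeping transcript should amplify from every cellular cDNA to make those blanks meaningful. If a faint band did appear only in primary cultures, I would sequence it and check Cd79a and microglial markers before attributing it to astrocytes.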